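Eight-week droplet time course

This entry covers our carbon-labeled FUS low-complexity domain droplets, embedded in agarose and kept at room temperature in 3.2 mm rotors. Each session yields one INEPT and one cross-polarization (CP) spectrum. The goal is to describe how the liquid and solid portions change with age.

Most people first fit INEPT to a decay, which cannot capture a late rise.

1. Record both spectra immediately, because solid can form within hours.
2. Fit independent curves, because INEPT may dip, then grow and sharpen, probably as the leftover liquid protein tumbles faster.
3. Sample beyond the CP plateau, because INEPT may continue growing.
4. Before inferring amounts, divide INEPT area by exp(−tH/T2H − tC/T2C), using total proton and carbon transfer delays and measured T2 values, because slower relaxation boosts signal.
5. Confirm the pattern in a second preparation, because other groups' findings are mixed.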